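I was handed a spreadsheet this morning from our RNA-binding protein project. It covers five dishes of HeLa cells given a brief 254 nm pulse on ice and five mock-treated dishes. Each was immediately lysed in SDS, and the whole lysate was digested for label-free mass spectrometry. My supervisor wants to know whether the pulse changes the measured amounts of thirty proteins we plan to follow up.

Separately handled UV and mock samples make me think about background. When such samples go through phase separation, crosslinked complexes bring extra free protein into the interphase, so the mock is too clean and enrichment exaggerates binding. That calls for mixing isotope-labeled cells before extraction and confirming hits by an RNase-dependent gel shift.

Here, though, the whole lysate went into the digest. Nobody collected an interphase, so there was no step at which complexes could increase the carryover of free protein. I am also being asked only about amounts. The mock dishes are the right reference, and the ordinary comparison will do.

I will inspect run quality and missing values, log-transform and normalize the intensities, and apply a moderated t-test with each dish as a replicate. For the thirty proteins, I will report fold changes, confidence intervals, and Benjamini–Hochberg adjusted p-values. The intervals will show how large a change we can rule out. I can finish this with the data I have.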